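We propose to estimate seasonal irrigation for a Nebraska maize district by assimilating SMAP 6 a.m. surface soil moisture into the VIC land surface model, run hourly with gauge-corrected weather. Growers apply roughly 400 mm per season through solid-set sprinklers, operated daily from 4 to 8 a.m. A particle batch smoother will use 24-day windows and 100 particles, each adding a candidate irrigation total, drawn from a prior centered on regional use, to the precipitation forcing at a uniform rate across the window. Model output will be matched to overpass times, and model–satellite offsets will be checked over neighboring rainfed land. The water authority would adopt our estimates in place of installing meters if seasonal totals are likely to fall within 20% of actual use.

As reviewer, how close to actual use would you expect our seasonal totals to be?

SMAP observes this district at 6 a.m., two hours into every sprinkler run, while your particles spread their water around the clock. Over a season of about 100 days, 400 mm is 4 mm daily. The real fields are therefore receiving about 1 mm per hour at overpass, whereas a particle with the correct total receives a sixth of that. The smoother will favor that particle only if the two schedules leave the surface equally wet at 6 a.m.

They might if the surface lost water slowly, because halfway through a run its moisture would be near the daily average. But soil watered daily stays moist and conducts water readily, and the radiometer responds most strongly to the freshly wetted top. Treating that layer as a simple draining store, a response time of twelve hours means uniform application needs about 25% more water to match the observation. At six hours, it needs nearly 80% more. These figures are only illustrative, and water on the maize leaves adds uncertainty, but they suggest that particles with too much irrigation will fit best.

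Your safeguards would not reveal this. Matching output to overpass times aligns the observation but leaves the water arriving at the wrong hours. Rainfed land can expose a general offset, but has no sprinklers running. One hundred particles should be ample for one unknown per window, so sampling is not the limitation, and summing windows cannot cancel an error that recurs every morning. A tight prior could hold the answer near 400 mm, but the authority would then be getting back the regional figure it already has.

I expect seasonal totals to be too high by more than 20%, plausibly by around half, though results on this timing effect differ between research groups. I am fairly confident of the direction and much less sure of the size, which depends on drainage, canopy and the prior. I would not recommend replacing meters with this design. Apply each particle's water from 4 to 8 a.m., and validate the revised totals against a metered sample of fields before adoption.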